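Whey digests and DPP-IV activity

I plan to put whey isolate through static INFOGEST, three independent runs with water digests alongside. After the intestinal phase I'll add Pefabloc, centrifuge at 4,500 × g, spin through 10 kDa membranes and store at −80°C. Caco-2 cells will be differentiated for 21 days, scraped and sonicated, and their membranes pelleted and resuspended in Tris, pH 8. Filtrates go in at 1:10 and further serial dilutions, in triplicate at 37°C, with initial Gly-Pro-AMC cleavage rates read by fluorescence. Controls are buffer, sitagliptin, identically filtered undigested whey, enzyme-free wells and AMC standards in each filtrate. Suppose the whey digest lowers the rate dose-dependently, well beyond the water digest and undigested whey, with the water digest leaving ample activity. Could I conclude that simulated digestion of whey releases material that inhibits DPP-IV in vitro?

The most obvious rival explanation is Pefabloc. It inhibits serine proteases, DPP-IV belongs to that class, and the reagent is small enough to cross a 10 kDa membrane. Carryover alone could therefore produce inhibition that fades with dilution. However, the water digest receives the same addition, along with the same bile salts and enzyme fragments, and it leaves ample activity. Whey is unlikely to raise the free Pefabloc concentration, since its peptides would, if anything, consume some. Shared reagents thus explain the additional inhibition poorly.

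Optical interference is another possibility, because a digest can absorb light or fluoresce. AMC standards in each filtrate correct for quenching, while enzyme-free wells reveal background signal and any cleavage by surviving digestive enzymes. A pH shift should be small, since a nearly neutral digest is diluted at least tenfold into Tris, and it would shrink further along the series.

Caco-2 membranes contain other peptidases, but Gly-Pro-AMC is fairly selective, pelleting removes most of the cytosolic relatives, and sitagliptin shows how much cleavage belongs to DPP-IV. Those other peptidases might trim whey peptides during the assay, although initial rates limit that contribution. Some peptides may also slow the reaction by acting as competing substrates. That still counts as inhibition of the measured activity, and no particular mechanism is being claimed.

Finally, the inhibitor might have been present before digestion. Identically filtered undigested whey tests for existing small inhibitors. Filtration removes intact protein from that control, but this suits the question, which is whether digestion releases active material into the filtrate.

None of these risks is likely to overturn the reading, so the experiment should go ahead as planned. The stated pattern would support, with good confidence, the conclusion that simulated digestion of whey releases material that inhibits DPP-IV in vitro. Peptides are the probable cause, while their identity, absorption and effects on blood glucose lie beyond what this conclusion asserts.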